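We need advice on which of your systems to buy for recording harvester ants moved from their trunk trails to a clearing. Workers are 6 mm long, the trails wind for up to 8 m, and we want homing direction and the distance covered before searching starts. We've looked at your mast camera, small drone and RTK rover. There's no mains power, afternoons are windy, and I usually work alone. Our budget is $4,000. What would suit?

I'd choose the RTK rover. Follow each ant at a distance, drop numbered markers behind her at turns and where looping starts, then survey them and the release point. Accuracy of about 2 cm is ample, and it suits one person on batteries in wind.

- Check that the quote fits $4,000 including a pole, spare battery and corrections, which need either a base station or a network service with mobile coverage.
- The mast camera is better for speeds and detailed search paths, but needs guying, and 4K across 8 m gives only three pixels per ant.
- Skip the drone, given the wind, short flights and downwash.

Survey the trails too, so you can compare headings with both the direction of each trail leg and the direct nest bearing. An ant's first sharp turn may be a switch to the next leg, so check headings after it before calling it search. If corrections break the budget, a tape and sighting compass will do.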